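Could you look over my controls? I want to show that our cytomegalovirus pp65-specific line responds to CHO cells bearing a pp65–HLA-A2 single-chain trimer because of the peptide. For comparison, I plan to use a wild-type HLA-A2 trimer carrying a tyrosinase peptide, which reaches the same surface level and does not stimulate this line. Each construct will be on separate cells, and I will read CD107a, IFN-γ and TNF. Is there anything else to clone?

No, your two constructs answer the question.

Extra work arises when a control must keep the cognate peptide and lose activity through a heavy-chain mutation. The familiar K66A change does not silence every receptor, so in that situation you would try V152E first and validate it with your own cells.

You are asking whether the peptide matters. That calls for changing the peptide while leaving HLA-A2 alone, and your tyrosinase trimer does so at equal expression without stimulating the line. Nothing in that comparison depends on a mutation abolishing recognition.

Set up pp65 targets, tyrosinase targets and untransfected CHO cells in separate wells. Stain total surface HLA-A2 on the day to document the match. Add the T cells, coculture for three hours, and measure your three markers. A response to pp65, with tyrosinase at the untransfected level, shows that activation depends on the peptide. Go ahead with the irrelevant-peptide control as planned.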